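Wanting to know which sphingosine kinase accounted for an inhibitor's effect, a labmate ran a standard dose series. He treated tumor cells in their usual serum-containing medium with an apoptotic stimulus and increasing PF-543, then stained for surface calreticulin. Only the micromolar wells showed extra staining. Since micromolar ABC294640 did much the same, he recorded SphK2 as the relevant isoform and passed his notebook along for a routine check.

The entry should read "isoform unassigned" for now. Serum brings its own sphingosine-1-phosphate (S1P), so the low-dose wells may have had inactive SphK1 and still had plenty of its product. ABC294640 does not settle the matter, because at micromolar levels it also engages SphK1.

This test belongs in delipidated serum from the start. He should let the cells attach for 24 hours, rinse away the complete medium, and give every treatment in 5% delipidated FBS, duplicating the layout in ordinary FBS. After finding a submaximal stimulus for each, he should repeat the PF-543 series with and without it. The quantity to report is the combined signal divided by the stimulus-only signal from the same medium.

Should 100 nM now work, blocking SphK1 appears sufficient under these conditions. Should micromolar doses remain necessary even with SphK1 shown to be inhibited, SphK2 or an unrelated target deserves attention.

Masking by serum S1P is plausible but has not been demonstrated directly. He can check by returning albumin-bound S1P to the concentration measured in his usual medium, which should suppress the nanomolar response.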